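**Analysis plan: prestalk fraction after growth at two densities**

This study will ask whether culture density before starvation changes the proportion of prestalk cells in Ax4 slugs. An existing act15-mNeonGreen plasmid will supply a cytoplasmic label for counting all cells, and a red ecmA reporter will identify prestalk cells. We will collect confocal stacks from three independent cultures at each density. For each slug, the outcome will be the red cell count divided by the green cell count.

The denominator will be validated first. In Ax4, unfused mNeonGreen from a plasmid can label growing cells well but remain detectable in very few slug cells. Dividing by that count would inflate the prestalk fraction. Because the loss is not consistent between laboratories, our own line will determine whether we change labels.

We will image growing cells and approximately ten whole slugs from each density at fixed settings, using 488 nm excitation and a 525/50 filter. After subtracting untransformed-cell background, we will assess coverage over the entire slug against its transmitted-light outline. Isolated bright cells will not qualify as persistent labeling.

If cytoplasmic signal persists throughout, we will retain the plasmid. Otherwise, we will substitute Achilles in the same vector and repeat the assessment. Fading of both labels will prompt a review of the promoter, plasmid and optics. If validation cannot be scheduled, we will use Achilles from the outset.

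Prestalk fractions will then be calculated with the accepted label, averaged within each culture, and compared between densities.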